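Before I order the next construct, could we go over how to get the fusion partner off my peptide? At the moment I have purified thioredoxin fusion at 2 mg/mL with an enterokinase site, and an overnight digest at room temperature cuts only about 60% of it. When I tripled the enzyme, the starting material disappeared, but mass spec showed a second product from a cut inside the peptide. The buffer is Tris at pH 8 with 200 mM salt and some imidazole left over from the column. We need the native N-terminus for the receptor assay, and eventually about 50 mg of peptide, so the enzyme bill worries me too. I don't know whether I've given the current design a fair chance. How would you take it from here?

I'd give this design one more round, because your buffer is working against it. Enterokinase is inhibited by salt and imidazole. Dialyze into 20 mM Tris, pH 7.4 to 8, with 50 mM NaCl and 2 mM calcium chloride, then try small digests at a quarter, half and all of your original enzyme dose. Sample at 2, 6 and 24 hours by HPLC or LC-MS.

If cleavage still stalls, the site is probably obscured or the fusion aggregated. Try 1 to 2 M urea, and check by size exclusion. Better conditions may also speed the internal cut, so stop when intact peptide peaks, acidify and purify by reversed phase. A clean 70% is workable, and you can redigest uncut fusion recovered before acidification.

If the internal cut persists or the cost remains high, order His-SUMO fused directly to your peptide. Ulp1 recognizes the SUMO fold, leaves a native N-terminus unless the first residue is proline, and is cheap to make yourself. Start at 1:500 by weight for an hour or two at room temperature, then remove tag and His-tagged protease on nickel.

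Budget before choosing: a 4 kDa peptide in a 20 kDa fusion needs about 500 mg of fusion at 50% overall recovery. Under roughly 40 residues, get a synthesis quote too, since 50 mg may be cheaper to buy.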